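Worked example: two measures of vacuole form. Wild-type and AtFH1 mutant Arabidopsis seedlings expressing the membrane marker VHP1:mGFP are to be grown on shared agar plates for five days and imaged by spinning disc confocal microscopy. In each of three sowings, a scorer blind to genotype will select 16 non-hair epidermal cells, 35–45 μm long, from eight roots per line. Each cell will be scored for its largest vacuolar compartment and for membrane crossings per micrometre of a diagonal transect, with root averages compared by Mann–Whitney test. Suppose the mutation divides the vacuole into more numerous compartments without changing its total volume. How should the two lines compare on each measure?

I picture myself as one of these epidermal cells, beginning to elongate and inflating my vacuole. After five days on agar, I am lifted, mounted and left under a coverslip. Drying, pressure or an osmotic change could reshape my vacuole within minutes. Could that erase the difference? It would have to fuse the mutant's compartments or thoroughly fragment the wild type's. An ordinary prompt mount and brief spinning disc exposure are unlikely to do either, and I should still be at essentially the same growth stage.

I also wonder whether stage could mislead me, since vacuoles enlarge as cells elongate. Restricting the comparison to non-hair cells of 35–45 μm on shared plates leaves little room for that to outweigh real subdivision.

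That leaves the geometry. Dividing a fixed volume makes the pieces smaller and adds membrane. As a rough illustration, doubling the number of similar rounded compartments reduces their diameter by about 20% and increases total membrane area, and hence average crossings, by about 25%. Closely apposed membranes may read as one, which would soften the increase without reversing it.

I expect the mutant to have a smaller largest compartment and more membrane crossings per micrometre than the wild type, both reflecting the same fragmentation.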